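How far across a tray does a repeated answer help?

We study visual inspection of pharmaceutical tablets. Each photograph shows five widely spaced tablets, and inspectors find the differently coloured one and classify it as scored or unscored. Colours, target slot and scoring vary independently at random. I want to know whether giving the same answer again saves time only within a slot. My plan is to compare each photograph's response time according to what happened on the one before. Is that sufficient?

That only tells you about the immediately preceding answer. Its benefit can be entirely local while answers from further back speed decisions in other slots.

Before removing errors, code the previous eight trials for answer match (R_k = ±0.5), colour match, distance between targets (d_k), and whether the current slot held a target, a distractor or nothing. Fit all lags in a mixed regression with answer match, slot history, their interaction and colour match, letting effects vary by inspector.

Now test the other-slot benefit at lag one and over an older window chosen in advance, and test their difference. Say "only within a slot" only if both confidence intervals exclude a saving you would care about.

To estimate reach, substitute H = Σ R_k × λ^(k−1) × g(d_k) for the answer terms, with λ between zero and one. Fit each inspector by maximum likelihood and compare AIC for equal transfer everywhere, same-slot transfer alone, and g = exp(−d/σ).

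Delayed transfer rests on little evidence, so your estimates must decide. Check the preferred model on held-out blocks and against the benefit at each lag.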